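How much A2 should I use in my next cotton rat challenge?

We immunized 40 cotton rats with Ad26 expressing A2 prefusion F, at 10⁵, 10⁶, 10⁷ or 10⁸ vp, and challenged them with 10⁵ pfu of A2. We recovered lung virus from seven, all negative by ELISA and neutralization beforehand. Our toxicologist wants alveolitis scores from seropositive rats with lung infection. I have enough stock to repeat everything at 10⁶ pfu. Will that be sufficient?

Save your stock. Against the matched strain, seroconversion almost guarantees lung protection, even at 10⁶ pfu. The extra inoculum tends to add alveolitis in vaccinated and control rats alike.

Change the strain and the vaccine dose together. Use RSV B Wash 18537 at your existing 10⁵ pfu, seven weeks after immunization, and harvest on day five. Put most rats at 2×10⁵ to 6×10⁵ vp, a range your tenfold series skips. Plan on roughly half being useful at the bottom and fewer at the top. By 10⁶ vp, cross-protection stops nearly all B infection too.

That range has only narrow support, so first titrate your lot in two- to threefold steps, looking for about 75% seroconversion on either assay. Divide the number of infected seropositives you need by their pilot fraction, and add spares.

Keep some fully protective doses. Compare infected seropositives, infected seronegatives and protected seropositives separately against mock, prior-infection and formalin-inactivated controls, having checked that the last shows significantly more alveolitis than the other two.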